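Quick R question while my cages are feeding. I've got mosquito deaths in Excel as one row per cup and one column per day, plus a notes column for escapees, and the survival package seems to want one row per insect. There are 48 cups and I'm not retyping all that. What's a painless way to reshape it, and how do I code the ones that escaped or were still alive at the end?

Use pivot_longer() to stack the days, then uncount() to make one row per insect. Deaths get status 1. Escapees and survivors are censored with status 0, at the time last known alive and the final day respectively.

I'm assuming columns called cup, treatment, n_start and d1, d2 and so on, holding new deaths each day. Free-text notes are risky to parse, so make a small second sheet called escapes, with columns cup, day and n.

```r
library(tidyverse)
library(readxl)
library(survival)

raw <- read_excel("deaths.xlsx")
esc <- read_excel("deaths.xlsx", sheet = "escapes") |>
  mutate(status = 0)

dead <- raw |>
  pivot_longer(matches("^d[0-9]+$"),
               names_to = "day", values_to = "n") |>
  transmute(cup, day = parse_number(day),
            n = replace_na(n, 0), status = 1)

events <- bind_rows(dead, esc)

alive <- events |>
  group_by(cup) |>
  summarise(gone = sum(n)) |>
  left_join(raw, by = "cup") |>
  transmute(cup, day = max(dead$day),
            n = n_start - gone, status = 0)

stopifnot(all(alive$n >= 0))

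insects <- bind_rows(events, alive) |>
  uncount(n) |>
  left_join(select(raw, cup, treatment), by = "cup")

coxph(Surv(day, status) ~ treatment,
      data = insects, cluster = cup)
```

Clustering allows for cupmates not being independent, so each cup needs a unique ID. The code treats blanks as zero deaths and assumes all cups finished on the same day. If your counts are cumulative, group dead by cup, sort by day and use mutate(n = n - lag(n, default = 0)) before combining.

Check one cup with an escapee against your sheet before trusting the rest.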